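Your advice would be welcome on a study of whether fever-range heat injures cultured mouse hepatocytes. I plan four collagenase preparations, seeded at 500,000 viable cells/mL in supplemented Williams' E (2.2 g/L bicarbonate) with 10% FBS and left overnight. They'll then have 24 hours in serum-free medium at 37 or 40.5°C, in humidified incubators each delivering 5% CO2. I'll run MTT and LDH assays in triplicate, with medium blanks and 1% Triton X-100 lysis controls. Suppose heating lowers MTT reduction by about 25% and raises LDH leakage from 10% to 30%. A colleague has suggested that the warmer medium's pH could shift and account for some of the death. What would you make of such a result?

I'd read that as real heat injury, provided it holds across the four preparations.

How far could the pH actually move? It is set by the ratio of bicarbonate to dissolved CO2, and both arms have about 26 mM bicarbonate under 5% CO2. Warming by 3.5°C makes CO2 slightly less soluble, which raises pH, but also lowers the buffer's pKa, which partly offsets that. I estimate a net rise of roughly 0.02 units. That's less than the drift during a routine medium change, and hepatocytes would need a shift of several tenths before I'd expect deaths. It couldn't meaningfully contribute to a tripling of leakage.

Then there are the readouts. Lower MTT reduction alone might mean altered metabolism, but LDH release shows that membranes are failing. Retained LDH drops from 90% to 70%, a relative loss of about 22%, which fits nicely with the 25% fall in MTT. I'd compare temperatures within each preparation, using n = 4, and report that 24 hours at 40.5°C injures these hepatocytes in serum-free culture.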